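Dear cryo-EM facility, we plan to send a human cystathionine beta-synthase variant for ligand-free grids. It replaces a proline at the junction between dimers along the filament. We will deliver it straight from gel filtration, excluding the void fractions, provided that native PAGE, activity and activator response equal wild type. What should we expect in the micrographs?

Aggregated stock is the usual worry with variants, but your fresh gel filtration should deal with that. Our concern is that your criteria are easier to satisfy than filament formation, and lenient tests overpredict success. Drug-treated Leishmania parasites, for example, can exclude a death stain yet fail to regrow.

Your dimers can similarly work without polymerising, and oligomers in a gel need not mean filaments in ice. If we assumed filaments, we could discard your main population.

Please be ready for mostly free dimers, which an interface variant can give despite passing all three tests. Few variants have been imaged, but the residue's position and reduced thermal stability are more useful warnings, so send melting temperatures for variant and wild type. Include wild-type protein at the same concentration in the same buffer. We will pick dimers and tetramers as single particles first, without helical symmetry.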